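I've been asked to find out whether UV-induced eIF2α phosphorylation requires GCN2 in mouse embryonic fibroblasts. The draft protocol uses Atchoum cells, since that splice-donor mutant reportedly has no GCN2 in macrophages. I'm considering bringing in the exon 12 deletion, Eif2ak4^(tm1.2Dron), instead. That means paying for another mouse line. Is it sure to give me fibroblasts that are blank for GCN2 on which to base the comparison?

Yes, for these cells and this treatment it is. The deletion's fibroblasts show neither total nor phosphorylated GCN2, before or after UV. Atchoum fibroblasts give a total GCN2 band either way, probably because some transcripts still yield protein despite the damaged donor. I can't tell from that band whether the protein works, so any surviving eIF2α response would be ambiguous.

Switching may leave my biological answer unchanged, but my argument needs the protein gone. I'll order the deletion and document it with a total GCN2 blot beside Atchoum and diluted wild type, with and without UV.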